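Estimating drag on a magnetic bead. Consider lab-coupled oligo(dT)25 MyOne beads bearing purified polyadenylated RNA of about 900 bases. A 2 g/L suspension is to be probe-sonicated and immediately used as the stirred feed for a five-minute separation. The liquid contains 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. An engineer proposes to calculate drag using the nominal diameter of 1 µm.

A nominal diameter is appropriate whenever beads travel individually. For RNA-loaded beads of this type, that condition fails in deionized water, where clumps of several micrometres develop within minutes. It also fails after refrigeration or freezing if the beads have not been redispersed.

Here the suspension is freshly sonicated, and the liquid is SDS-containing lysis/binding buffer. Stirring alone keeps such beads single during short runs at up to about 4 g/L, so the engineer's assumption is sound.

The calculation follows Stokes' law, F = 3πηdv, where η is the viscosity of the liquid, d is the bead diameter and v is its speed relative to the liquid. Use the buffer's viscosity at the operating temperature. At steady migration, drag equals the magnetic force, so dividing that force by 3πηd gives the speed at which a bead approaches the collecting wall.

The engineer should set d to 1 µm, keep the feed stirred and carry out the separation as proposed.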